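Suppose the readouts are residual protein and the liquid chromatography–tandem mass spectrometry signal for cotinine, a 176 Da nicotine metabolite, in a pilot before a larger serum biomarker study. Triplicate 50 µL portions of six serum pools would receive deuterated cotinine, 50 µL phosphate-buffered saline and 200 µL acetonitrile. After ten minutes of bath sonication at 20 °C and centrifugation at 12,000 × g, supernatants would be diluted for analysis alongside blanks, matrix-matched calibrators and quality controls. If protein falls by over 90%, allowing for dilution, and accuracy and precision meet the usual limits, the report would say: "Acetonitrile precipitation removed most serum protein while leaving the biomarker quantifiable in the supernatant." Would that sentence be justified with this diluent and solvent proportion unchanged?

The sentence makes two claims, that most protein is removed and that cotinine remains quantifiable. If both hold, the pilot should show little residual protein and acceptable quality controls, so the issue is whether it could show these while either claim was false.

The saline lowers the effective ratio of acetonitrile to aqueous sample from four to one to two to one, or about 67% solvent. That is still expected to precipitate the bulk of serum protein. The sixfold dilution alone would mimic an 83% fall, but the calculation allows for dilution, and inadequate precipitation would appear directly in the protein measurement.

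Salt can also split acetonitrile and water into layers, which would make the sampled supernatant unrepresentative. However, serum and saline contribute only about 50 mM salt to the final mixture, well below the concentrations used for salting out, and the samples are held at 20 °C. A single liquid phase is expected.

Cotinine could in principle be lost with the pellet, but it is small, weakly protein-bound and soluble in this mixture, and brief bath sonication should not degrade it. The deuterated standard, added before precipitation, could conceal some loss by correcting for it. That would undermine a claim of complete recovery, but the sentence claims only that cotinine is quantifiable. Loss or ion suppression severe enough to prevent that would cause the accuracy or precision criteria to fail. Contamination or an interfering peak could supply a false signal, but the blanks, tandem mass selection and matrix-matched calibrators address this, while six pools in triplicate provide reasonable coverage for a pilot.

Each claim is therefore measured directly, and the wording goes no further than the measurements. If the stated criteria are met, the sentence is justified, and the pilot should proceed with the diluent and solvent proportion unchanged.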